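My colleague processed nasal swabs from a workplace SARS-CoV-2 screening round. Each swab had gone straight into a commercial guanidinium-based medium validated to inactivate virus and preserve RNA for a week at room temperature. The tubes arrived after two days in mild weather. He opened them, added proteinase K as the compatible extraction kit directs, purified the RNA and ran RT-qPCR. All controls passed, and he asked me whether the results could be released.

Nasal fluid contains RNases, which can destroy viral RNA between collection and testing unless something in the tube stops them. That matters when swabs travel in plain water or Hanks-based medium. For such collections, when only RNA is wanted, it makes sense to send out tubes already containing 0.4 mg/mL proteinase K in nuclease-free water. The protease can then act from the moment of swabbing, and the tubes can be heated before anyone opens them.

These swabs, however, went directly into an inactivating stabilizer. Guanidinium denatures RNases, so the RNA was protected throughout the journey, and two mild days fall well within the medium's validated limits. The medium had also had time to inactivate the virus before the caps came off. Here the proteinase K serves only to digest protein during extraction, and the laboratory was the right place to add it.

His procedure was sound. He should interpret the results using the assay's normal criteria, release them, and keep the same collection tubes for the next round.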